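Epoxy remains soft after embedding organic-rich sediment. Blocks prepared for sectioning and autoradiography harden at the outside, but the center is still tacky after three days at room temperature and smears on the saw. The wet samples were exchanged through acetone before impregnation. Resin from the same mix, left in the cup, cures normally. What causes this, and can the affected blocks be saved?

The likeliest cause is acetone or water left in the sediment. The cured cup clears the resin mix, and organic matter holds both liquids, which escape least easily from the center. Cut open the worst block and warm a sliver at 50 °C overnight. A solvent smell, weight loss and hardening point to acetone, while cloudy resin that stays weak suggests water.

The blocks can often be saved. Cut them into slabs about 5 mm thick, leave them in a fume hood for two days, then heat at 40 °C for a day and 50 to 60 °C for another one or two in a vented oven. Judge hardness after cooling, and vacuum impregnate porous faces with fresh resin. If they remain tacky, soak out the soft resin with acetone and re-embed, accepting some disturbance. Grind past any smeared surface before autoradiography, since smearing moves activity.

For the next batch, keep samples under 10 mm thick and use five or six acetone changes of 12 to 24 hours, finishing with dry acetone. Mix a little of the last bath into excess xylene, where cloudiness reveals remaining water. Follow with 1:1 acetone and slow, low-viscosity epoxy, then two or three changes of pure resin under gentle vacuum. Freeze-drying avoids solvent altogether if some cracking is acceptable.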